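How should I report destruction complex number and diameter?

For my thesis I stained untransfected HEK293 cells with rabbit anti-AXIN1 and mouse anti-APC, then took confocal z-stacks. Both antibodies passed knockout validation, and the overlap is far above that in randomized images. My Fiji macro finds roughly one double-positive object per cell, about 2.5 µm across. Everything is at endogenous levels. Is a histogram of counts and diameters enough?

Best answer: Your macro may be measuring a viral protein aggregate. HEK293 cells constantly make adenoviral E1B-55k, which draws AXIN1, APC, DVL2 and tankyrase into typically one perinuclear body of 1–4 µm, with no overexpression needed. Your controls pass because both proteins really are inside. Counting it inflates the diameter and can hide dispersed complexes.

Some labs see mostly diffuse staining instead, and neither size nor position identifies the body, so find out what your cells contain.

1. If your thesis concerns normal cells, move to a line with intact WNT signaling and no E1B-55k. Otherwise, add an E1B-55k stain. Should antibody hosts clash, use a direct conjugate or pair it with AXIN1 on parallel coverslips.

2. Set the E1B-55k threshold on cells that lack it. Segment in three dimensions and fill enclosed holes, because it forms a shell about 220 nm thick and an unfilled mask could miss the core. Your confocal may not resolve that shell. Base the mask margin on resolution and registration error.

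3. Label every AXIN1/APC object overlapping the mask as E1B-associated. Take these out before choosing thresholds for dimmer foci.

4. Transfect two independent E1B-55k siRNAs separately, alongside a control, and blot at about 72 hours. Dependent bodies should become much rarer as their contents disperse. Mask any leftover E1B-55k rods too, since they can retain tankyrase.

5. Stain γ-tubulin together with E1B-55k. Whether bodies overlapping the centrosome involve the viral protein is unresolved, so see whether they survive depletion.

6. Score at least 100 cells per condition. Give aggregates and remaining foci their own histograms, and report diffuse intensity.

7. Confirm your conclusions in an unrelated line lacking E1B-55k, because a mask cannot put sequestered protein back.

State that this masking rule has not been benchmarked, and call the remaining foci candidates. Native complexes may be too small to resolve, so diffuse staining does not show their absence.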